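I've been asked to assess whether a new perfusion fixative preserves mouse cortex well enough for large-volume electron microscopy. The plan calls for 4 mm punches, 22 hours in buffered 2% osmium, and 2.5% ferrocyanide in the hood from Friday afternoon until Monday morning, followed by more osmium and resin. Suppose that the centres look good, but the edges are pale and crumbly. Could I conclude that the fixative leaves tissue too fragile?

I would be judging the first step by a specimen that has passed through several others, including a very long soak. Harm done by a surrounding liquid shows first where contact is longest, so damage that follows the outline of a block should make me question the baths.

That weekend amounts to some 65 hours of ferrocyanide at room temperature. This bath can take osmium back out of tissue, working inward, and very long exposure can cause disintegration. Pale, crumbly edges could thus appear after perfectly good fixation, and I might reject a useful fixative. I couldn't be certain that the bath was responsible either, because the onset of damage is poorly defined and labs differ.

A strict 12-hour cap isn't the answer, given that 17–22 hours and further osmium can work well in 2 mm brain, and my thicker cores might be undertreated. I need either a validated protocol for this size, used unaltered, or my own time series. For the latter, I'll take fully osmicated punches prepared with our standard fixative, remove them from ferrocyanide at 1.5, 6, 12, 18 and 24 hours, and process them alike. Electron micrographs of edge and centre should reveal the shortest adequate time, and I'll compare the two fixatives on that schedule.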